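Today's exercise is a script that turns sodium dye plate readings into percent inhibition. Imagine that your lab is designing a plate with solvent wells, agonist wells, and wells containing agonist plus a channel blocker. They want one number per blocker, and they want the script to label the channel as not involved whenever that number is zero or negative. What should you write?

Before you type, ask for more wells. Consider HGT-1 cells loaded with SBFI. The TRPM5 blocker TPPO, at 500 μM, drives the signal up with no agonist present, possibly by acting on other channels. Add caffeine too, and you get about twice the usual response. Your script would print roughly minus 100 percent and dismiss a channel on which most of caffeine's effect depends.

Your lab's cells and compounds could be fine, and the plate should let the code check. So require solvent, S, agonist, A, blocker by itself, B, and the combination, C. Get B and C at the planned dose and two lower doses, with solvent matched throughout, plus blocker wells without dye.

First have the script flag any dose where B departs from S beyond replicate scatter, or where background changes. For unflagged doses that should still block, calculate 100 × [1 − (C − B)/(A − S)] and report it as supporting evidence. When nothing qualifies, have it recommend verified knockdown or another readout. We are leaving the automatic "not involved" label out.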